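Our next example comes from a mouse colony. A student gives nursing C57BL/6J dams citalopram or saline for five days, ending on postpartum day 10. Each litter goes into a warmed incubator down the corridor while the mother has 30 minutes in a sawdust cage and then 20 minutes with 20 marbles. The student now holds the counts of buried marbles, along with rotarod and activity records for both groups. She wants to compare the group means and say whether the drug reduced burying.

Ask yourselves when such a comparison would fail. A dam of this strain tested with her pups buries only about one marble, whether the cage is familiar or new. A drug cannot lower that appreciably, so a null result would tell us nothing.

Now, where were these pups? They were down the corridor throughout, so the cause of that suppression is absent. Her controls are also nursing dams. That matters because repeated low-dose citalopram can reduce burying in separated mothers without affecting females that have never given birth.

She should therefore go ahead as she intended. She plots the counts, subtracts the saline mean from the citalopram mean, and reports the difference with its confidence interval. Welch's t test will serve if the distributions are reasonable, and a permutation test is an alternative for awkward counts. As with any drug that lowers a behavior, she compares rotarod performance and activity between her two groups to assess sedation. Then she reports the effect on burying during pup separation. Nothing needs to be redesigned.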